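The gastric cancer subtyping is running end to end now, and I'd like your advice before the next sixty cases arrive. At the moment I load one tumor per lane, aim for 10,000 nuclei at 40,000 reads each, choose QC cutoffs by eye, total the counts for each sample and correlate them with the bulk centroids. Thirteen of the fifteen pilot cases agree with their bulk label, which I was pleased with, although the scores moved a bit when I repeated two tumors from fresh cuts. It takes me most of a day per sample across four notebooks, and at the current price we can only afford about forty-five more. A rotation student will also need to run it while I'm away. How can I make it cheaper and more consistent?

I'd pool tumors, sequence fewer nuclei and replace the notebooks with one fixed script. Thirteen of fifteen is good agreement, so keep the classifier.

First, downsample your pilot to 2,000 to 3,000 nuclei at 20,000 reads each. If the calls hold, pool four tumors per lane, targeting about 16,000 nuclei in total. Sixty cases then need fifteen lanes and a fifth of the sequencing. Separate patients with Vireo or souporcell, identifying them with genotypes from bulk RNA reads or a SNP array. Trial one pool first, count carefully, and run poor preparations separately because their ambient RNA affects everyone. If you only need labels, bulk RNA-seq is cheaper still.

The movement between cuts probably reflects varying stroma and normal mucosa. Check an adjacent H&E and combine two or three tumor-rich pieces per case. Totaling only malignant nuclei may also steady the scores, but may not suit gastric classes that depend on stroma. Try it on your pilot, and make it the main call if the repeat cuts agree better and bulk agreement holds. Otherwise keep all nuclei, and report tumor fraction either way.

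Have the script apply automatic QC, starting at three median absolute deviations on log counts and genes, remove doublets and produce a one-page report. Call cases indeterminate when the gap between their top two scores is within your repeat variation.

Freeze the settings and software versions, then have the student reproduce two pilot analyses and do one practice preparation before you leave.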